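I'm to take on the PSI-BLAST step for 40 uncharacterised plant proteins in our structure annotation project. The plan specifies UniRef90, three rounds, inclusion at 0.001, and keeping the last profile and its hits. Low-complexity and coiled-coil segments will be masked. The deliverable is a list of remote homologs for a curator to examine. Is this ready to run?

The obvious fear is that biased segments will attract unrelated sequences, but the masking addresses that.

I also notice that we keep only the broadest stage of an expanding search. Breadth becomes a liability when the pooled result must describe fine details of the starting example. In secondary structure prediction, a third-round profile can lose to the first two stacked, probably because far-off relatives have different local structure. Labs differ on that, and I'd test it if these profiles were going to train such a predictor.

But our deliverable is the relatives themselves. There is no per-residue prediction for them to dilute, and stopping early could omit the very sequences that the curator wants.

So it's ready. I'll run all 40 masked queries for three rounds at 0.001, retain the final profiles, and hand over the hits with their alignments and E-values.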